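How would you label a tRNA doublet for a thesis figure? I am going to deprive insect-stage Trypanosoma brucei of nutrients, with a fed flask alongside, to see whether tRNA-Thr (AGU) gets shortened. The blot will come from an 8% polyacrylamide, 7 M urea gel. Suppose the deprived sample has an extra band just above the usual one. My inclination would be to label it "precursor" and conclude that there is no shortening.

The telling detail is that the extra band would sit just above tRNA-Thr in starved cells. On your gel, that is where the form lacking its CCA tail runs, although it is three nucleotides shorter.

Try identifying the ends. Deacylate with mild alkali, then compare samples with and without adapter ligation, using a splint specific for complete CCA. With a body probe, the band that shifts has the tail. Surviving deacylation excludes charged tRNA, and negative leader and trailer probes exclude precursors.

Unless those checks disagree, label your upper band "tailless".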